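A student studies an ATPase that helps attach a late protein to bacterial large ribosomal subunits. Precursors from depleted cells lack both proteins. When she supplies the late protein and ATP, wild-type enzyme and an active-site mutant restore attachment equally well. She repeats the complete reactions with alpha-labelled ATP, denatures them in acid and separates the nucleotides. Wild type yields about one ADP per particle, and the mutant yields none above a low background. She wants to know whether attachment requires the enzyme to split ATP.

**1. What is the usual reading, and when does it fail?**

Rescue is taken to make hydrolysis dispensable. That fails when a mutant splits one ATP and keeps the products, thereby looking inactive in phosphate-release assays.

**2. Could that be happening here?**

No. She denatured the complete reactions, so any retained ADP would have been counted. The wild-type signal shows that one event per particle was detectable.

**3. What should she conclude?**

The usual reading stands. She can report that attachment does not require hydrolysis by this enzyme under her conditions.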